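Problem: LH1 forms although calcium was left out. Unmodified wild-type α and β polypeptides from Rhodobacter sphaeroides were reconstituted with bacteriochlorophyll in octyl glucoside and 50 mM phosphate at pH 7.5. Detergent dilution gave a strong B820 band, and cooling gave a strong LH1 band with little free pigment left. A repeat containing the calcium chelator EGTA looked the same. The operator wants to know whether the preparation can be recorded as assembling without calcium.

Action: Record that it assembles without calcium, and keep the standard protocol. Buffer choice becomes a concern when marginally stable engineered polypeptides give no calcium-free signal. An ionic strength around 0.06 M can hide their weak assembly, which calls for a test near 0.02 M. These polypeptides are wild type, however, and they tolerate phosphate at roughly 0.12 M, as their strong bands confirm. There is no missing assembly to explain. Measure B820 and LH1 against free pigment as usual, and note the buffer alongside the result.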